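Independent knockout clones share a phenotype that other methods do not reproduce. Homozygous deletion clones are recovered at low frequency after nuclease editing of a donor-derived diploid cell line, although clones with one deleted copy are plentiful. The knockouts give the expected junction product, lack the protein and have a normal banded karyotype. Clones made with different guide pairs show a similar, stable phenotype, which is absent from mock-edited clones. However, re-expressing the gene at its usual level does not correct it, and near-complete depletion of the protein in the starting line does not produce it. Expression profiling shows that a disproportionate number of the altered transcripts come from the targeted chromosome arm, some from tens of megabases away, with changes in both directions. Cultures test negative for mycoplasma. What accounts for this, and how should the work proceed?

The best explanation is copy-neutral loss of heterozygosity induced by the cut. A cell deletes one allele, then becomes homozygous from that site to the telomere through recombination with the edited homologue. Screening for rare homozygous deletions enriches for these events, whichever guides are used. Banding and junction PCR look as expected, but distal donor variants become homozygous, and any imprinted genes are lost or doubled in expression. That fits the distant changes in both directions, the failed rescue and the negative depletion result.

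The main alternative is a cryptic deletion, duplication or rearrangement. Removal of a regulatory element within the deleted interval could also resist rescue, but explains effects over tens of megabases poorly.

Pause phenotyping and run a SNP array on the parent, knockouts, heterozygotes and mock clones, examining both allele frequency and copy number. If the profiling was RNA-seq, you can look today for loss of parental heterozygous SNPs along the arm.

- Homozygosity extending to the telomere at normal copy number confirms copy-neutral loss. Check whether the clones retain the same haplotype, as a shared phenotype would predict, and look for imprinted genes in the tract.
- A copy number change indicates structural damage, and those clones should be replaced.
- A normal array calls for long-read sequencing or optical mapping to find balanced rearrangements. If that is clean, test for a regulatory element by comparing the deletion with a premature stop allele.

Rebuild the knockout by base editing a stop codon or splice site, which largely avoids double-strand breaks. Alternatively, target the remaining allele in a verified heterozygote with a guide inside the deleted interval. Favour clones with two distinguishable alleles, confirm heterozygosity along the arm, and compare at least three with matched controls, including rescue.

If clean nulls lack the phenotype, it should not be attributed to this gene. If they cannot be recovered, complete loss may impair fitness, and an inducible degron or CRISPRi is the better system.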